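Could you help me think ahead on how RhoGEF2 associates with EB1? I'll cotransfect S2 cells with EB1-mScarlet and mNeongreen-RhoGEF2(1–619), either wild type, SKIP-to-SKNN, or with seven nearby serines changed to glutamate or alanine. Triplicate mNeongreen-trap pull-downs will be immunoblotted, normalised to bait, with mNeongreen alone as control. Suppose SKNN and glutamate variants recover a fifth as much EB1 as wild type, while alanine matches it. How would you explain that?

Let's draw EB1's C-terminal domain with its hydrophobic pocket and acidic tail. SKIP is an SxIP motif, whose isoleucine and proline fit into that pocket, while nearby positive charge typically helps attract the acidic surface. Changing SKIP to SKNN removes the hydrophobic contacts. Adding seven glutamates leaves the motif present but makes its surroundings repel EB1. Alanine adds no charge, so its normal recovery tells us that the serine hydroxyls themselves are dispensable.

We should ask whether residues 1–619 could misrepresent the whole protein, since the missing domains might mask the motif or add contacts at plus-ends. To overturn our explanation of the pull-down, though, truncation would have to create this motif-specific interaction. That is unlikely, because SxIP motifs work as short, portable elements, and all four baits share the same boundaries. The full-length protein could show a different fold change, and plus-end tracking would need imaging, but neither alters this comparison.

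We could also ask whether glutamate really stands in for phosphate. It carries less charge and has a different shape, and seven substitutions impose a pattern that cells may never produce. That limits our claim about natural regulation, but the charge explanation holds. General damage to the bait is less likely, given that alanines at the same positions are tolerated and recovery is normalised to bait.

So we would conclude that RhoGEF2's N-terminal region associates with EB1 mainly through its SKIP motif, and that nearby negative charge weakens the association, consistent with phosphorylation acting as an off switch. Alanine matching wild type is what we expect if most wild-type bait is unphosphorylated at those sites in the lysate, leaving little inhibition to relieve. The remaining fifth is background if it matches mNeongreen alone, and weak residual association if it exceeds that control. We would report an 80% drop in EB1 recovery, which need not equal a fivefold change in affinity.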